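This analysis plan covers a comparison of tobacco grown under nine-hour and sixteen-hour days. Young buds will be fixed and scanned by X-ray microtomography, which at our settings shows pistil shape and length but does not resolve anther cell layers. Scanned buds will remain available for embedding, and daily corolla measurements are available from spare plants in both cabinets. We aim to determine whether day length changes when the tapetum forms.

We will section the scanned buds and score inner tapetum, outer tapetum and carpel fusion independently in each. Assigning anther stages from scanned carpels would hide the transition, because under short days the inner tapetum arises around two days before closure. That estimate has narrow support, so each cabinet will be calibrated separately.

Every score will be plotted against pistil length, checked in sections below 3 mm, and against estimated age.

For aging, we will choose a corolla length R within exponential growth and confirm that successive flowers grow at similar rates. A corolla measuring L1 and L2 at bracketing times t1 and t2 reaches R at t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1). Intervals between successive flowers will be averaged by position. Each harvested cyme receives the index n + ln(Ln/R)/ln(Ln/Lnext), where n is its youngest flower exceeding R, Ln is that corolla's length, and Lnext is the next one's. We will convert index differences to days with those intervals, then subtract successive intervals to age younger buds.

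Buds whose organs disagree will be retained. Any scanned feature found both before and after tapetum formation will be rejected as its predictor.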